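A supporting ingredient, if concentrated enough, can change the very process it supports. I've been reading about bacteria grown with organic acids in mildly acidic broth, where strong phosphate buffer is harmless alone but greatly deepens the acids' inhibition, possibly through ionic strength.

Plant histology offers another case. The high-salt buffer that suits one family of cell wall antibodies leaves others labelling faintly, probably because it weakens their attachment. Both recipes treat an influential component as mere background.

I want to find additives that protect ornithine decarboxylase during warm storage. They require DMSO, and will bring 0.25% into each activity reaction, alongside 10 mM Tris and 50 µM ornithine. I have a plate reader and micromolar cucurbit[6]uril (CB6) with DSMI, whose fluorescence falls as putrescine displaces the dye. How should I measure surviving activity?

Again one bystander is far more plentiful than the reactants, so even poor binding could matter. My phosphate or salt is 35 mM DMSO. As with the antibodies, detection would suffer, and a well-protected enzyme could look nearly dead.

DMSO competes with the dye for CB6, with half the signal lost by about 0.056%. Under a fifth would remain for me, and matching the vehicle brings none back. Because I can't omit the solvent, I'll let the enzyme work in separate tubes, then dilute timed portions 50-fold into reporter to get 0.005%. That gives at most 1 µM putrescine, so I'll choose the incubation time using standards with matched ornithine and DMSO.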